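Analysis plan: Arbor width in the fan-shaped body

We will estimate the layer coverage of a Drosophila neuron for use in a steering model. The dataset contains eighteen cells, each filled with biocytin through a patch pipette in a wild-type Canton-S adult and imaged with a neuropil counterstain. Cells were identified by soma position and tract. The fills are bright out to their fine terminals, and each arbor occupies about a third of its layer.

The standard analysis averages coverage across cells, which can mislead when all come from one driver line, because the driver may have shortened every arbor. That situation calls for checking other cell types in the line and confirming the target independently. Our cells, however, were dye-filled in wild-type adults, so no driver was present to affect their growth. We will therefore proceed as usual. We will divide each arbor's width by its layer's width, report the mean and spread, and use the measured partial coverage in the model without correction.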